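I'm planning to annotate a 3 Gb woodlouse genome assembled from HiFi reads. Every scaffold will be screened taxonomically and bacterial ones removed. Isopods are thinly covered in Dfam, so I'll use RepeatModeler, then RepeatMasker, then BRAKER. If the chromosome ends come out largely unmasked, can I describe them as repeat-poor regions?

Best answer: People will suggest symbiont contamination, but your screening deals with that. I'd look instead at inferring absence from a test that sees only some versions of its target. The other versions give the same blank as nothing at all. A short PCR target used to detect papillomavirus integration has this weakness: it registers breaks within its own stretch, so viral DNA broken elsewhere is called intact.

Your search covers dispersed elements and short tandem units. Long satellite arrays can fall outside both, so your "repeat-poor" ends might be the most repetitive sequence you have. In slugs, the pipeline can miss most tandem DNA, and arrays near chromosome ends can exceed 100 kb. For woodlice, that's a suspicion to test.

Make a copy with interspersed repeats hardmasked, run standalone Tandem Repeats Finder, and plot tandem density along each chromosome. Hidden arrays should appear as peaks in the blank regions. Merge those intervals with RepeatMasker's for both your reported total and the softmask you give BRAKER. Check any class breakdown with HiTE too, as matching interspersed totals don't guarantee matching classes.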